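An empty guanidine plate seems to say that yeast cannot live without Hsp104, the chaperone that guanidine inhibits. In fact Hsp104 is dispensable. A dose tolerated at 30°C can stop colonies at room temperature through another action, perhaps on the making of sterols.

Lake ecologists face the reverse error. They suppress methane-making microbes with BES and take the fall in production as those microbes' share. In oxygenated water, BES can also boost methane, possibly from photosynthetic bacteria, shrinking the estimate. The mechanisms differ, but each measurement combines two actions under one name.

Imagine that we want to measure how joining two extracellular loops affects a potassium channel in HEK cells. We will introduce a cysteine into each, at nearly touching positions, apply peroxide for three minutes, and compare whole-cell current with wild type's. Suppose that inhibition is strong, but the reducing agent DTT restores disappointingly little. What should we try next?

Before reaching for more DTT, notice that we have treated a net response as a single reaction. Side reactions enter that total too, and their direction sets our error. Here linking is the intended action, and oxidation of an individual cysteine is the candidate for the other. If both lower current, we have the yeast problem and overrate the link. If they oppose each other, we have the lake problem.

Experience with one pair in the mouse sodium channel ENaC favours the first. There peroxide inhibits strongly through an unpartnered cysteine, possibly oxidizing it beyond DTT's reach, so normalizing to wild type overstates linking. To check our channel, repeat peroxide and DTT on each single mutant, looking for lasting loss beyond wild type's. Then give fresh cells 1 µM copper sulfate for about 40 seconds, a pulse that links the ENaC pair and leaves controls uninhibited. Begin with wild type and the singles. If they hold steady, quantify the double mutant's change, provided that it persists through washing and reverses in 10 mM DTT.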